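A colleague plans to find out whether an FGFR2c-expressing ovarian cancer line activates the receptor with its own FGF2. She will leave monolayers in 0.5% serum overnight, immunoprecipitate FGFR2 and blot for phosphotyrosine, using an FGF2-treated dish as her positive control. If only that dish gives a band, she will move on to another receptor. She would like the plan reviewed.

The plan needs dishes that stay in 10% serum. In an FGFR2c-expressing endometrial cancer line grown as a monolayer, overnight starvation lowers both endogenous FGF2 and basal receptor phosphorylation, while added FGF2 still works well. Her control could therefore succeed after the signal she wants has disappeared. Whether ovarian cells behave this way needs checking, since findings vary between labs and some FGF loops in other cancers survive without serum.

She should compare 10% serum with 16 hours in 0.5% serum. Each condition needs four 30-minute treatments, all containing 5 µg/mL heparin sulphate: vehicle, 300 nM infigratinib, 10 ng/mL FGF2 with vehicle, and FGF2 with infigratinib. Only signal removed by this FGFR inhibitor counts. She should also stain unstimulated cells from both conditions for FGF2.

Calling a full-serum band autocrine would take a further experiment, in which verified FGF2 knockdown reduces it and added FGF2 restores it. For now, she should use low serum if ligand and basal signal both persist, and keep full serum if starvation weakens the band.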